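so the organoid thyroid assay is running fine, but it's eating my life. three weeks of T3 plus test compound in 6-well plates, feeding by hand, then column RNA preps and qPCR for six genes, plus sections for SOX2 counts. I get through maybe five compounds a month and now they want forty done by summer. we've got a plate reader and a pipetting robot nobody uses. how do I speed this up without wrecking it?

I'd turn it into a short 96-well screen and save the three-week assay for hits. Direct T3 targets respond within a day or two, so try 48 to 72 hours of exposure, with one organoid per well in low-attachment U-bottom plates and 150 to 200 µL of medium. Run a T3 curve first and screen near its EC50, since saturating T3 hides inhibitors. Check your supplement too, as standard B-27 contains T3.

Let the robot dose and change medium, aspirating slowly, off-centre and well above the bottom. Practise on spare organoids. Replace columns with direct lysis or magnetic beads, and cut qPCR to your two best responders, perhaps KLF9 and HR, plus two references. Read ATP in sister wells on the plate reader, and section for SOX2 only on hits.

Also run a T3 ELISA on spent medium at a fixed time after a complete change, against organoid-free wells. Transport and deiodinase inhibitors slow T3 depletion, yet can leave transcripts flat over days and raise them over weeks. Count reduced depletion without toxicity as a hit too.

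Four concentrations with four organoids each fits three compounds plus controls into the inner 60 wells. Forty compounds is then fourteen plates plus viability sisters, or about seven weeks per pass at two a week.

Before committing, run five or six compounds you've already tested, including negatives, plus silychristin and iopanoic acid to check the depletion readout at your T3 dose. Short exposures can miss effects on differentiation, so extend to seven days or more if known hits disappear. If organoid supply is limiting, start with two concentrations.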